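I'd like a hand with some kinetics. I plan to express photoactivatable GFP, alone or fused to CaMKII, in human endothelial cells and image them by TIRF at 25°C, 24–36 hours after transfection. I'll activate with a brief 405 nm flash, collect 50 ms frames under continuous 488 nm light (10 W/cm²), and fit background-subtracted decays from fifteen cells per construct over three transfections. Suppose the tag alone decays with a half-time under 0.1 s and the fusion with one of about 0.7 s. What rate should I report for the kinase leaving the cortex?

Report an apparent rate of about 1 per second, from ln 2 divided by 0.7 s, provided a single exponential fits well. That corresponds to a mean residence time of about 1 s at 25°C.

With the 488 nm light on continuously, bleaching adds to the rate of departure, so it is worth estimating its share. An intensity of 10 W/cm² delivers roughly 2.5 × 10¹⁹ photons per cm² per second, exciting a GFP-type fluorophore a few thousand times per second. With a bleaching probability of very roughly one in 100,000 per excitation, that gives a few hundredths per second, or a half-time of tens of seconds. Bleaching would have to be at least tenfold faster to contribute a major part of your decay. A correction of a few percent is likely to be smaller than the variation between cells.

The tag alone shows that an unbound protein clears the illuminated layer within a frame or two. Report its half-time only as an upper limit, since 50 ms frames barely resolve it. The fusion lingers at least seven times longer and gives you about fourteen frames per half-time, which is ample for fitting. Its slower loss is consistent with transient retention at the cortex.

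Fit each cell separately, average within each transfection, and give the rate of about 1 per second with its spread across the three transfections.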